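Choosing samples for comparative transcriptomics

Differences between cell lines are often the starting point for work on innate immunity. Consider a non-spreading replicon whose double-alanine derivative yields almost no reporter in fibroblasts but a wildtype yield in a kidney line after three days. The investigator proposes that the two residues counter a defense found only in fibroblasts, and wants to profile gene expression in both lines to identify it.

Verify the genotype of the RNA replicating in the kidney cells before profiling either line. The proposed defense explains a host difference that may be illusory, since error-prone copying can regenerate wildtype genomes that displace the mutant within three days in one line alone. Sequence RT-PCR products covering the substitutions from DNase-treated input, early and late RNA, and examine the traces for mixed peaks. A growing wildtype share, whether from reversion or contamination, shows that the residues matter in both lines and removes the premise for seeking a fibroblast-specific defense.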